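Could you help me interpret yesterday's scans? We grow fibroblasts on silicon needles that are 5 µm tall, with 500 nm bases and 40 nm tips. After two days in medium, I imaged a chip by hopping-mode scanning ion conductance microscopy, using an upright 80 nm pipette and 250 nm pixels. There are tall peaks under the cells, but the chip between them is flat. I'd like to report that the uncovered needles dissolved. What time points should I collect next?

First establish whether those needles are still standing. Their walls are under 3° from vertical, and their tips are smaller than your aperture and pixels. They barely obstruct the current, so the pipette can reach the substrate before the setpoint stops it. Membrane probably makes the covered needles wide enough to detect.

Rescan with the pipette and hopping axis about 33° above the substrate, so that you approach the walls more directly. Use hops exceeding height/sin 33°, here 9.2 µm. Test these settings on a fresh chip, and confirm any loss by electron microscopy.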